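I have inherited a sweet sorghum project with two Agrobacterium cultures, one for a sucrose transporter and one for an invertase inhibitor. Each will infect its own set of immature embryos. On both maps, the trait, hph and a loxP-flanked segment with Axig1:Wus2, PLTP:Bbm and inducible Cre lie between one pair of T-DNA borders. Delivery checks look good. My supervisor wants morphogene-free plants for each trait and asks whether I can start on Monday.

Two cultures and Axig1 on the same page made me pause. When one culture supplies the trait and another supplies the morphogenes, the desired cells rely on WUS protein from their neighbours. A weak promoter can then leave me with no plants, and I would want PLTP on Wus2.

These maps describe something different. Each culture delivers its trait and Wus2 together on one T-DNA, so a transformed cell makes the protein where it is needed. Axig1 is adequate for that, and the morphogenes will be removed afterwards by excision. I have no reason to swap promoters or delay the work.

I will infect the two embryo sets on Monday under our standard protocol, let somatic embryos begin to form, induce Cre, and regenerate with hygromycin selection. I will then test each plant by PCR for its trait and for loss of the loxP-flanked segment, discarding escapes and plants with incomplete excision. Where several plants come from one embryo, I will compare T-DNA junctions before counting them separately. I can tell my supervisor yes.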